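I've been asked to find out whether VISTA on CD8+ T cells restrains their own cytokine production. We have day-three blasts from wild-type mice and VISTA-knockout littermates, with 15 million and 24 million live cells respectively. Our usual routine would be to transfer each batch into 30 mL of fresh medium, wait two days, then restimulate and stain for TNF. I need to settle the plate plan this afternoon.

What has to be true on assay day? The wild type must still have VISTA on its surface. Those flasks would start at 0.5 and 0.8 million cells/mL, well short of the roughly 3 million/mL needed to retain it. By tomorrow my controls could stain like knockouts, and I might wrongly decide that activation switches VISTA off, or that it does nothing to TNF.

Dividing each count by 3 million/mL gives 5 mL for wild type and 8 mL for knockout. That also matches their densities. Both go into flat-bottom 96-well plates, 200 µL a well, where expression should outlast the two-day wait. I'll inspect viability and medium color daily and do half-medium changes as needed. After the final wash, I'll recount and restimulate at the same concentration.

I shouldn't treat a figure from one group as exact. Extra wells will let me compare VISTA staining between genotypes now, at 24 hours and at harvest. If the wild type fades, I'll pilot densities up to 5 million/mL before believing any lack of difference.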